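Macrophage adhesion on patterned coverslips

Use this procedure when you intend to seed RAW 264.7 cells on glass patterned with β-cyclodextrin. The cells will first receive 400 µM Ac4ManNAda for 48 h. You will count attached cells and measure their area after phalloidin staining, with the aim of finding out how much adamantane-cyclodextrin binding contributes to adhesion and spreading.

Cells labeled this way are activated before they touch the glass, with F-actin, migration and CD86 comparable to those of LPS-treated cells. Differences from unlabeled cells therefore cannot be assigned to surface recognition alone.

1. Treat parallel cultures for 48 h with solvent, 400 µM amantadine or 2 mM ManNAc, without cyclodextrin. These distinguish the tag's effects from the sugar's.

2. Add a 400 µM Ac4ManNAc culture and test the label for endotoxin, because plain ManNAc excludes neither acetylated-sugar stress nor contamination.

3. Stain these cultures and labeled cells for CD11b and CD86. Nitric oxide is not induced in the day after labeling, so it is no substitute.

4. Confirm that the amantadine and ManNAc cultures retain at least 70% of the untreated MTT signal, since toxicity would cloud their interpretation.

5. Seed one labeled batch on matched cyclodextrin-free surfaces, cyclodextrin patterns, and patterns pre-blocked with excess amantadine. This holds prior activation constant.

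6. Use the cyclodextrin-free surface as the baseline. Because blocking may be partial, record the blockable adhesion and spreading above it as a conservative measure of recognition.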